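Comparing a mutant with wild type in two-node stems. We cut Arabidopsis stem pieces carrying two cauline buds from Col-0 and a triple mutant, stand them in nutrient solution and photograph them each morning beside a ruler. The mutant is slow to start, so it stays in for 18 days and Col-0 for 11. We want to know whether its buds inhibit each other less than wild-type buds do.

1. Plot top against bottom bud length for every explant, joining successive days. A diagonal path means simultaneous growth, suggesting weak competition. A path along an axis means dominance. One that leaves an axis sharply for the diagonal means sequential growth. This matters because a dominant branch can stop and its suppressed partner catch up, leaving two similar branches despite strong inhibition.
2. Compare pattern frequencies between genotypes. Check on length-versus-time curves whether the second bud started only as the first slowed, which would fit release from inhibition.
3. Calculate the relative growth index (RGI), longer length divided by combined length, only where a bud exceeded about 2.5 mm/day. Two dormant buds would also look equal, so report percentage activation separately.
4. For sequential explants, plot RGI daily, since a rise and fall exposes catch-up. Comparing values before arrest is a useful but unvalidated supplement. Trust final RGI where no handover occurred.
5. Report the longest bud's lag and maximum growth rate separately. Activation time and growth duration can change independently, so the extra week does not guarantee matching stages.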